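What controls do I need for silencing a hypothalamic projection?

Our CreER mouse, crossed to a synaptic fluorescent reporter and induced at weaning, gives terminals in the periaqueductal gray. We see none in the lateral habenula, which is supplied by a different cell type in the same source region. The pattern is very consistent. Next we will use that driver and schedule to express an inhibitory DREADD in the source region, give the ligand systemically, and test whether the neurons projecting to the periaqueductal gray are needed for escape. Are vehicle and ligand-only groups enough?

Keep those groups, but first establish which neurons you will silence. Your map shows cells that both recombined and displayed one particular reporter. If that reporter is weak in the habenula-projecting type, those neurons could be invisible in every brain and still express the DREADD. You would then credit one population with an effect of silencing two, and neither control would reveal it.

Test the reporter with a driver or induction time known to capture the habenula-projecting cells. If their terminals stay dark, your empty habenula is uninformative. Then repeat your weaning induction, with the same driver and dose, using an axonal reporter at another locus. A broadly expressed, directly Cre-dependent nuclear reporter will help identify the recombined cell types.

If habenular fibers appear, check that they come from labeled source neurons and not from local cells. If they do, treat the driver as capturing both populations and restrict your manipulation further. If a reporter that can display this pathway still leaves it empty, proceed, and verify DREADD expression in the tested animals.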